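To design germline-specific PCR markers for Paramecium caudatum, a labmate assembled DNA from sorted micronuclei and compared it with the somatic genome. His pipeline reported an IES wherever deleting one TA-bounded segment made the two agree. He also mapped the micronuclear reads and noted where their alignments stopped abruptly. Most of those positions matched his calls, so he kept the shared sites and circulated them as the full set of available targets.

Read alignments stop wherever germline DNA departs from the somatic sequence, however many elements lie there. His pipeline, however, needs exactly one. Two IESs almost touching appear as a single insertion, and deleting it from outer TA to outer TA wrongly removes the spacer and a retained TA. Keeping only shared sites therefore drops such pairs.

He should recover the rejected insertions, reassemble any other read-only sites, and try two deletions at each. The clue is a pair of nearby somatic TAs that recurs, spacer included, within the germline segment. Spacers can run from a single base to the shortest his aligner dependably resolves.

A valid split yields two TA-bounded pieces, each no shorter than his smallest trusted IES, which together equal the net insertion and whose removal recreates the somatic sequence exactly. Ambiguous splits should be labeled.

Because this rescue has not been benchmarked and AT-rich matches can be coincidental, he needs reads over the spacer and outer junctions, plus sequenced amplicons for some sites from another DNA preparation, before calling the set complete.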